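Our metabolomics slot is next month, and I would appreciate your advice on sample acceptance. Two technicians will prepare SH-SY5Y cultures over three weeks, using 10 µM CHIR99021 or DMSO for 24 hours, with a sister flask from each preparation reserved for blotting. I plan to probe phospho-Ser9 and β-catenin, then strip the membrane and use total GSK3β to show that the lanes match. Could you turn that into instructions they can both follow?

Change the reference before they begin. Although CHIR99021 is an ATP-competitive inhibitor, a day at 10 µM can also leave SH-SY5Y cells with less GSK3β. Your lanes could appear mismatched precisely because the treatment worked. GSK3α can fall too, so it is no substitute. Give your technicians these instructions.

1. Run each treated sample beside its own DMSO control, and stain the membrane for total protein before probing. Use that stain to decide whether the lanes match. Print "Total GSK3β may be lower after treatment" on the record sheet.

2. Measure the three antibody signals individually. For each, calculate (treated signal ÷ treated lane stain) ÷ (DMSO signal ÷ DMSO lane stain).

3. Before production, prepare several independent practice batches at the same exposure, involving both technicians. Verify activation by AXIN2 qPCR or a Wnt reporter if possible. Use these batches to set a loading tolerance and a β-catenin limit that exceeds the differences among DMSO replicates. Pathway biology predicts the increase but supplies no ready-made number.

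4. Try out the limits. Verified batches should be accepted, whereas one control scored against another should be refused.

5. Send a preparation for metabolomics when it meets both the β-catenin and loading limits.

6. Enter phospho-Ser9 on the sheet without scoring it, because the compound can block the kinase regardless of that site. If you also enter phospho/total, put the two normalized values next to it. Having less total protein is enough to push that quotient upward.

7. Repeat the blot if every band is weak, checking the amount loaded, the transfer and the condition of the lysate.

Should GSK3β decline consistently in your practice batches, take that as extra reassurance. There is too little evidence to specify how far it ought to fall, so do not refuse a preparation for lacking a decline unless you have validated that requirement yourselves.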